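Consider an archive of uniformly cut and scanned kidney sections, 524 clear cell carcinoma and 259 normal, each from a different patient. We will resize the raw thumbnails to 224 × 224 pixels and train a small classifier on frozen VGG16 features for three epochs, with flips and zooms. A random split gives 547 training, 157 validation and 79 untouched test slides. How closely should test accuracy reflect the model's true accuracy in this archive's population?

Test accuracy should be a fair estimate of the model's accuracy in this population. The 79 slides were drawn at random and played no part in training or model selection. Each comes from a different patient, so no patient's tissue can appear on both sides of the split. Small thumbnails, frozen features and brief training may limit how good the model is, but they do not bias the measurement of it.

What could weaken that reading is the size of the test set. Each slide is worth about 1.3 percentage points, and the standard error is the square root of p(1 − p)/79, where p is the true accuracy. That is about 3.4 points at 90% accuracy and 2.5 points at 95%. A result of 71 correct out of 79, or 90%, would have a 95% confidence interval of roughly 81% to 95%. Even a perfect score would be compatible with a true accuracy of about 95%.

Whether this matters depends on the claim. Always answering "carcinoma" would score about 67%, so the test is large enough to distinguish a good classifier from that baseline. It is too small to establish that a model is 96% rather than 93% accurate. Specificity will be less precise still, since it rests on only about 26 normal slides. None of this sampling error systematically pushes the score up or down.

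The straightforward reading therefore holds. Test accuracy is an unbiased estimate for this archive's population and, for a model that is 90% to 95% accurate, will usually land within about 3 points of the truth and rarely be more than 5 to 7 points away. Report it with its binomial confidence interval.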